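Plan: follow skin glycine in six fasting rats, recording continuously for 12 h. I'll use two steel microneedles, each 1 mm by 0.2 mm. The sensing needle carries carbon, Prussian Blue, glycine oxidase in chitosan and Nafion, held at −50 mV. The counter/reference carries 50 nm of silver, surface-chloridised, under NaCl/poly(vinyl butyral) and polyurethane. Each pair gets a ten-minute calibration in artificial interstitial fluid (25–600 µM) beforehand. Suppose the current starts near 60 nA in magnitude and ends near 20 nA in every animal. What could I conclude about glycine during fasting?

The 50 nm silver film is also the counter electrode, so it must carry all the current. While the sensing needle reduces peroxide, this silver is oxidised to silver chloride.

The needle's area is roughly 0.6 mm², giving about 0.3 µg of silver, or 3 nmol. That can supply roughly 0.3 mC, and less after chloridising. An average of 40 nA for 12 h demands about 1.7 mC, around six times as much. At 60 nA, the silver would be gone within about 80 minutes. A ten-minute calibration uses only a tenth or so and would look normal.

Once the silver is spent, other reactions must carry the current and the reference potential shifts. The sensing needle then leaves its calibrated potential, and the current can fall in every rat even at constant glycine.

The decline therefore supports no conclusion about fasting. Use a separate counter electrode or several micrometres of silver, and confirm a stable 12 h response at fixed glycine before returning to animals.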